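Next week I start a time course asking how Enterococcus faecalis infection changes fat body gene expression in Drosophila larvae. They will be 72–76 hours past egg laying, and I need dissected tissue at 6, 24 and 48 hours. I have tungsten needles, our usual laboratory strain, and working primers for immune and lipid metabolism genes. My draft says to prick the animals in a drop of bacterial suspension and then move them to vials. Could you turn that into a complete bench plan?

Coat the larvae with bacteria first, then puncture them under mineral oil. Pricking in an aqueous suspension risks forcing gut and fat body out of the pressurized body, however fine the needle. Oil helps retain the organs, and the coating still infects.

1. Assign septic, sterile-wound and unwounded groups to every time point. Injury alone activates immune genes and can shift lipid transcripts much as infection does.
2. For each group, stack about eight parafilm sheets and add a 50 µL pool of mineral oil.
3. Rinse the larvae. Briefly dip the septic group in E. faecalis at an OD600 of 10 in PBS, then move it into its pool. Both control groups go directly into clean oil.
4. Using a tungsten tip of about 1 µm, puncture the two wounded groups laterally in abdominal segment 7 or 8. Reserve a clean needle for sterile wounds.
5. Hold all three groups in oil on ice for ten minutes. Cooling probably reduces contractions while sealing begins.
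6. Discard larvae with extruded tissue and transfer the others to fresh food.
7. At each harvest, accept wounded animals only if the puncture carries a melanized clot.
8. Verify infection by measuring bacterial 16S rRNA relative to a host reference transcript. Compare against uninfected larvae, since gut flora contributes background. Induced host genes are not proof of infection.

Run a pilot before the time course, counting protrusions after step 5 and survivors a day later. If extrusion is frequent, make sure that oil covers the puncture site, then examine how deeply you insert the needle. The case for oil is qualitative and its mechanism is untested, so size the experiment from your own yield. Treat the volume, padding and hold time as working values.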